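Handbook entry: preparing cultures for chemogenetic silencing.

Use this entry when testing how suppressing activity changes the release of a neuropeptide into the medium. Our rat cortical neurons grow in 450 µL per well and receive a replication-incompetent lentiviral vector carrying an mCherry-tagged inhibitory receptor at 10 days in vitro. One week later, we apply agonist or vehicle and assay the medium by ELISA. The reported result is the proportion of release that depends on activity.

The customary approach is to add vector alone, sparing neurons the toxicity of Polybrene. However, their developing hyaluronan matrix appears to keep some particles out. Neurons without the receptor can go on secreting, making release look less dependent on activity than it is. Digest the matrix during transduction, unless your question requires intact perineuronal nets.

1. Prepare bovine testicular hyaluronidase on the day at 90 U/mL in complete medium. Divide the required units by the lot's activity in U/mg to obtain milligrams, since lots differ.
2. Remove medium until 300 µL, less the vector volume, remains. This retains conditioned medium while making room for the stock.
3. Pipette in 150 µL of warmed stock, follow with vector, and rock gently. The resulting 30 U/mL gives the best coverage within the tolerated range, and needs neither pretreatment nor washing. Do not strengthen it, because 100 U/mL can damage cultures and 300 U/mL is largely lethal.
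4. Keep enzyme and vector on the cells for at least 48 hours, allowing time for digestion and entry. Then return to replacing one-third of the medium twice a week.
5. Stain spare wells with propidium iodide and Hoechst three and seven days later. Doses of 10–30 U/mL should cause no detectable extra death, but cell loss would distort the ELISA.
6. At seven days, score mCherry in NeuN-positive cells so that glia are excluded. Include sister wells at 0, 10 and 30 U/mL to confirm the gain.
7. Treat agonist and vehicle groups identically, and compare secretion and cell shape with and without enzyme, because hyaluronan influences synaptic function and neurite growth. Lower or omit the enzyme if the readout changes.

This procedure rests on limited evidence from cultures aged 5–12 days, and effects on fine morphology are unknown. The gain diminishes with age, so verify coverage and survival before using older cultures.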